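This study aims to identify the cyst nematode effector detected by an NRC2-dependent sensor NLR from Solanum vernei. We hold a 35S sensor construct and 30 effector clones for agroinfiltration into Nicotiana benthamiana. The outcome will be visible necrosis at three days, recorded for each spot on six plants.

Before scoring effectors, we will compare the sensor alone in wild-type and nrc2/3/4 plants. Necrosis confined to wild type will indicate effector-independent activation of resident helpers, which would make every effector appear recognized. Since reducing promoter strength may fail, we will then screen in the knockout, co-infiltrating sensor, effector and an S. vernei NRC, trying NRC2 first. Compatibility cannot be assumed, so the helper must cause no necrosis alone or with the sensor, and must support a known sensor and effector pair. Hits will count only where the neighbouring sensor-plus-helper spot remains healthy.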